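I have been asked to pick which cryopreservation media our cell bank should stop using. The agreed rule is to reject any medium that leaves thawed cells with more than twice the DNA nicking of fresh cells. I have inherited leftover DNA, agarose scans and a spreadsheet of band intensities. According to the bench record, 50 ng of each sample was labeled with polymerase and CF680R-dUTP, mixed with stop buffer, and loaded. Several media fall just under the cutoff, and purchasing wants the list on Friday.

First I need to relabel the leftover DNA and run each stopped reaction through a P30 gel-filtration spin column before it reaches a gel. The record shows no cleanup, and this dye's stocks can contain fluorescent impurities that travel with genomic DNA. Seeing the free nucleotide well ahead of the band tells me nothing about them.

That could change the list. Suppose fresh cells give one unit of real signal and a poor medium gives 2.8. One unit of impurity in each lane makes the ratio 3.8/2, or 1.9, and the poor medium passes. Converting intensities with dye standards would leave that error in place. I can only regard the spreadsheet intensities as upper bounds.

At 50 ng I will stay with CF680R-dUTP, since the dimmer Atto680-dUTP calls for 100–500 ng. I need one control lacking DNA and another lacking polymerase, both with the full dye dose, and I will run each with and without the column for every batch I use. The first shows what comigrates unaided, and the second also catches anything clinging to DNA. Evidence on the size of this background is thin, so these lanes are how I find out. If the purified controls are not almost empty, I purify again.

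Columns do not all return the same amount of DNA, so I will quantify afterward. With a dye calibration in the same gel, dye per microgram is (sample intensity − no-polymerase intensity) / (calibration slope × micrograms in the band). We are asking about existing nicks, so no RNase HII digestion is needed.

Because the decision rests on a ratio, I will also blend heavily nicked and fresh-cell DNA at a fixed total mass and check that the response is linear. Then I can apply the twofold rule. I will give purchasing values relative to fresh cells, since the polymerase can put several dyes into a single nick.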